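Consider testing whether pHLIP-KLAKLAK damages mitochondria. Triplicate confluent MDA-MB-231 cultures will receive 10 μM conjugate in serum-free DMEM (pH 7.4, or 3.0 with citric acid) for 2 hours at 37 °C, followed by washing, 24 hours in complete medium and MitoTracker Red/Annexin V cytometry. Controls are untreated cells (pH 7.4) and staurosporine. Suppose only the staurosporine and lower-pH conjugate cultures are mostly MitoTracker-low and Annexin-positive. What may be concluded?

The obvious reading is that acid drives pHLIP into the plasma membrane, delivering KLAKLAK, which depolarises mitochondria and triggers apoptosis. The inactivity at pH 7.4 and the resemblance to staurosporine both seem to fit.

However, the affected cultures received acid as well as conjugate, and no control received acid alone. Whether that omission matters depends on how harsh the treatment is. Cells generally tolerate a short spell at pH 6 to 6.5, but pH 3.0 has about 25,000 times the proton concentration of pH 7.4 and lies far below the roughly 6.5 to 7.0 found around tumour cells. Two hours of it in serum-free medium would overwhelm intracellular pH regulation, denature proteins and damage membranes. Most cells would be expected to die with no peptide present, and neither confluence nor a day in complete medium would rescue them.

Those cells would give the same staining pattern. Dead cells lose mitochondrial membrane potential and so retain little MitoTracker Red, while Annexin V passes through broken membranes and binds phosphatidylserine inside. Staurosporine confirms that the stains work, but does not show that the two treatments kill in the same way. The healthy conjugate cultures at pH 7.4 are expected under either explanation.

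The experiment should be repeated at a pH that allows insertion and that the cells demonstrably survive, starting around 6.0, with medium alone, pHLIP alone and free KLAKLAK at that same pH. Earlier sampling with a membrane-impermeant viability dye would show whether mitochondria depolarise while the plasma membrane is still intact.

As it stands, the conjugate shows no evident toxicity at 10 μM and pH 7.4, and the death at pH 3.0 is most probably caused by the acid. No mitochondrial damage can be attributed to the conjugate.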